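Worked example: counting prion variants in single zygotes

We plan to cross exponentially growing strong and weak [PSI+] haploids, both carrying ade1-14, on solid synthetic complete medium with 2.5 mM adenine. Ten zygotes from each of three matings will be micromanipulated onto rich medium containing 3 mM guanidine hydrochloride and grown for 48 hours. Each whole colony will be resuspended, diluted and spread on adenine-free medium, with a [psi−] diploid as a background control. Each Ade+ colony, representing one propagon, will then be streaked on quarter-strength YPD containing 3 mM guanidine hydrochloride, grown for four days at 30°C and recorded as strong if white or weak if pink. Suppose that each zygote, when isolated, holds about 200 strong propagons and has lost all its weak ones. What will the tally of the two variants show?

Guanidine inhibits Hsp104, which fragments prion aggregates into new propagons. Existing propagons are then diluted among the dividing cells until each carrier holds about one. Plating without guanidine lets them multiply again, so each zygote should yield up to roughly 200 Ade+ colonies after correcting for dilution, all carrying the strong variant.

The scoring plates, however, also contain 3 mM guanidine, so curing starts again. A few hundred propagons are diluted below one per cell in about eight to ten divisions, whereas forming a colony takes twenty or more. Nearly all its cells will be [psi−], and ade1-14 [psi−] cells turn red on quarter-strength YPD.

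The tally will therefore not show the true result of 200 strong and no weak. Isolated colonies will be red and fit neither category, while heavy parts of the streaks may look pink and be miscalled weak, falsely suggesting that weak propagons survived.

Streak on quarter-strength YPD without guanidine, alongside known strong, weak and [psi−] diploids. The prion-bearing isolates should then all score white.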